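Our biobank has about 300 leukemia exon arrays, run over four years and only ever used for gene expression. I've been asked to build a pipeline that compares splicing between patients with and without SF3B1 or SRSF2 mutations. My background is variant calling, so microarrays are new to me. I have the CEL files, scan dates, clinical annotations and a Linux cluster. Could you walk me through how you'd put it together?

I'd use Affymetrix Power Tools (APT) for preprocessing and limma in R for testing, assuming these are Human Exon 1.0 ST arrays. Your main hazard is batch, so start with the sample sheet.

1. Cross-tabulate genotype against scan date, diagnosis, tissue and blast percentage. Treat SF3B1 and SRSF2 separately, since they affect different events. Exclude ungenotyped patients and, where known, U2AF1 and ZRSR2 mutants from the controls.
2. Run apt-probeset-summarize on all arrays together, with matching library files, using rma-sketch at probeset and gene level and dabg for detection. Start with core annotations. The RMA output is log2. Avoid APT's option of PLIER for exons with IterPLIER for genes, since IterPLIER's larger fold changes can make expression differences look like splicing.
3. Check relative log expression plots, the positive versus negative control AUC, and PCA colored by date. Remove clear failures, and use XIST and Y genes to catch swaps.
4. Drop cross-hybridizing probesets. Keep those detected at p below 0.05 in at least half of either group, in genes expressed in both groups. APT's dabg output serves much like a depth filter here.
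5. Fit probeset values with lmFit, including genotype, scan batch, diagnosis and blast percentage, then run diffSplice, which tests each probeset against the rest of its gene. Model batch here rather than correcting it beforehand. If a batch holds only one genotype, it adds little to the comparison.
6. Start with an FDR of 0.05 and a relative log2 change of 0.5. Check that the relative change doesn't track gene fold change. Flag genes changing more than twofold, which generate false calls, and plot the top hits exon by exon.
7. Permute genotypes within batches to confirm that the hits largely disappear, then validate 10 to 20 by RT-PCR.

These arrays lack junction probes, so they will miss most of the short cryptic 3' splice site shifts typical of SF3B1. The cassette exon changes typical of SRSF2 are easier to see. Check probe coverage of published events before using them as positive controls, and compare your hits with Beat AML or TCGA RNA-seq. If SF3B1 is the priority, budget for sequencing a subset.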